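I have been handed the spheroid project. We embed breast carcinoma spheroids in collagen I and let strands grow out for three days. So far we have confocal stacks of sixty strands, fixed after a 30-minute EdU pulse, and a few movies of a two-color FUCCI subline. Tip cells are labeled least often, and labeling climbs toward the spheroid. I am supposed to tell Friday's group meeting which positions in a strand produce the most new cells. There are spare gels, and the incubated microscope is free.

My first thought is to answer "followers," but EdU marks where cells copy DNA, hours before they divide. Strand cells swap places, and G2 cells can drift forward. Even one cell length of drift could make my least-labeled position the one that divides most. FUCCI colors will not settle this, because pooling S with G2, and G0 with G1, can cancel opposing gradients.

First, I need separate phases at each rank from the tip. I will use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

Next comes the key calculation, G2/S and M/Ki-67 by rank. Fixed positions and uniform phase durations would give flat ratios. A tipward rise suggests drift, even if quiescent leaders flatten the raw profiles. For predicting divisions per cell, I will use raw mitotic fractions.

Then I will sort G2 by age, using EdU pulses of 15 to 120 minutes and fixing immediately. Labeled G2 cells have just left S and should resemble its profile, while older, unlabeled ones should sit farther forward. Late S cells may contaminate my youngest group.

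I also need live counts of divisions per cell-hour, since slow mitosis could mimic frequent division. I will align about a hundred tracks backward from division and average signed velocity relative to the moving tip. Single tracks are too noisy, and unsigned speeds hide direction. Drift should appear only in G2.

Finally, is the drift enough? I will model each phase fraction as ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip and two cells per mitosis. Tracks supply diffusivity D and velocity V, negative in G2. Phase durations supply transition rates. I will fit cycle entry to the S profile and compare predicted with observed mitoses.

Findings differ between labs, so on Friday I will propose these checks before naming a position.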